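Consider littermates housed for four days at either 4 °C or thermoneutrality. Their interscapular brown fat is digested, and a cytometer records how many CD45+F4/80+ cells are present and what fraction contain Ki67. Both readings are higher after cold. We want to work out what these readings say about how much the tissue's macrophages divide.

The natural first move equates that fraction with macrophage cycling. However, F4/80 also labels monocyte-derived dendritic cells, which cold expands. Among N gated cells, a subset with share w and cycling fraction p contributes N × w × p positives. Summing and dividing by N gives P = Σ(w × p). Thus P can climb while macrophage cycling stays constant, and limited transcript evidence does point mainly to dendritic cells. To settle it, measure p separately for CD64+MerTK+ macrophages and the remaining CD11c+MHCII+ dendritic cells. Only a higher macrophage p supports increased macrophage division.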